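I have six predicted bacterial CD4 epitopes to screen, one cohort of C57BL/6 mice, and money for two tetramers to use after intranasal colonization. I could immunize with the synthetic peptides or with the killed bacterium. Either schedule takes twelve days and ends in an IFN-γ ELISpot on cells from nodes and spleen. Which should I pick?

The options differ in how many targets the mouse must answer at once. Given thousands, it probably makes only a few cells against most, and those can slip below detection. The bacterium feels more natural, but it could leave all six looking dead, including one whose tetramer would stain cells after colonization.

So I'll immunize with peptides, and get my evidence of natural processing by offering the expanded cells whole killed bacteria. Each group receives 100 µg of one peptide subcutaneously, with 25 µg LPS in incomplete Freund's adjuvant, and controls receive just the adjuvant. With irradiated naive splenocytes presenting, I'll recall separately with peptide at 25 µg/mL, titrated bacteria and medium. The tetramer money goes only to candidates that top the controls on both peptide and bacteria after I subtract the medium counts.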